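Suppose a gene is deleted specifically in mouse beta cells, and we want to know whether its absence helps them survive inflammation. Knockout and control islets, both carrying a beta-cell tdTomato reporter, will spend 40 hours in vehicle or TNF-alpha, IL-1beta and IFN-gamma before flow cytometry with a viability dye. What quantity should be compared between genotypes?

Overall survival is a weighted average, S = fb + (1 − f)n, where f is the beta-cell share of living vehicle cells, and b and n are beta and non-beta survival. These cytokines can kill around half an islet's cells and hit both types, so a genotype difference in S could come from f, b or n.

Dying beta cells lose tdTomato, so obtain b from survivors. Using matched islet samples and counting beads, divide living reporter-positive cells after cytokines by that genotype's vehicle count. Obtain n likewise from reporter-negative cells. Claim protection only if b is reproducibly higher in knockouts.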